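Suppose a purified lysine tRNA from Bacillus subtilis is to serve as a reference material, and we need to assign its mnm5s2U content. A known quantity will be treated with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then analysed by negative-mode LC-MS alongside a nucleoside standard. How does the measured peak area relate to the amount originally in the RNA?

Start from what digestion releases. With E. coli tRNA, it gives free nucleoside F, a few percent as dinucleotide D, and an unknown share as an unidentified +154 Da product P. Bacillus needs checking, so search a whole full-scan run at m/z 302.082 for F, 608.107 for D and 456.1 ± 0.2 for P.

Assume that these forms cover all the original residues, with one residue per molecule. The original amount is then T = F + D + P. Each peak area A equals amount times that form's response factor r, giving

T = A(F)/r(F) + A(D)/r(D) + A(P)/r(P).

Ordinary calibration supplies only the first term. The others cannot be negative, so F ≤ T, and a small D places no limit on P. The standard gives only r(F), so assuming equal responses makes T semiquantitative.

This sum is worth trying, provided we test its constancy across enzyme doses and digestion times and measure recovery from a known amount of modified oligonucleotide. We therefore monitor all three forms and assign F as a lower bound until D and P prove negligible or are accounted for.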